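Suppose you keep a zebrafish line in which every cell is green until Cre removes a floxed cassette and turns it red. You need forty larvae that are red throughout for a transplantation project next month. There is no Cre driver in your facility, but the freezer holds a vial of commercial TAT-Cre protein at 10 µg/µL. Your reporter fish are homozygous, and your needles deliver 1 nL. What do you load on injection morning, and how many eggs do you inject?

Most people would try 50 to 100 pg, because that feels safe from their work with mRNA. They would get healthy green fish. The likely reason is that a message is translated over and over, while injected protein is never topped up.

You need about 1 ng, which is ten to twenty times more. Concentration in µg/µL equals dose in ng divided by volume in nL, so load 1 µg/µL. Dilute your vial tenfold in ultrapure water, on ice, that morning, and inject into the cell at the one-cell stage. If you are unsure of your drop, lean towards 2 ng. Half a nanogram gives mostly mosaics, whereas 10 ng costs you about half the embryos. Where toxicity begins in between is unknown.

Expect roughly two thirds of carriers to be both healthy and fully converted, so eighty eggs leaves you a margin. At four days, compare them with uninjected and mock-injected siblings, and count only evenly red larvae with no green. Lots may differ, so if yours come out healthy but patchy, double the dose.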